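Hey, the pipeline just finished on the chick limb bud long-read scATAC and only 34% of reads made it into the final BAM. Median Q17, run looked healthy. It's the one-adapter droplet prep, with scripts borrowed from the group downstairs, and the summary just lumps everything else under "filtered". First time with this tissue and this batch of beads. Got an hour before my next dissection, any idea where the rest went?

My first bet is the barcode step, with borrowed scripts expecting a different read layout or bead whitelist, but the summary can't tell us. Spend ten minutes counting reads in each intermediate file with seqkit stats and samtools flagstat, then follow the biggest drop.

1. If it's at barcode assignment, check the whitelist and linkers against the new beads, and that the scripts expect the same adapter at both ends. Try accepting one good barcode rather than requiring two.
2. If it's at alignment or MAPQ filtering, confirm a current chicken reference and a long-read preset. BLAST twenty unmapped reads if those look right.
3. If it's at chromosome filtering, look for a hardcoded mouse or human list, which would drop Z, W and many microchromosomes. If the losses are mitochondrial, wash the nuclei more thoroughly next time.
4. If it's at deduplication, the filter may be fine and the library simply saturated, so check unique fragments per cell.
5. If it's at length filtering, lower the cutoff for real short inserts, or tighten the cleanup for primer dimers.

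If there are no intermediates, rerun 50,000 reads keeping temporary files, and map the same reads directly with minimap2. Mostly good nuclear alignments would point to barcodes, filters or duplicates. I wouldn't change today's dissection over this.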